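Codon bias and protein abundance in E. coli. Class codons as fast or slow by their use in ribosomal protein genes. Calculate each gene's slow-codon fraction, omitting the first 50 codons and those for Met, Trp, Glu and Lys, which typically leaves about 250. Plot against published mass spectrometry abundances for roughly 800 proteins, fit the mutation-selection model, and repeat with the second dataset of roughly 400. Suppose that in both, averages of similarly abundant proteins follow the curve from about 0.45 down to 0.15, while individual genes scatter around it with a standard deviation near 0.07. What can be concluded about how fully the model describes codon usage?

With only about 250 codons per gene, some scatter must come from counting alone. Binomial sampling at a slow fraction of 0.3 gives a standard deviation of √(0.3 × 0.7/250), roughly 0.03, and even a 100-codon gene gives under 0.05. Comparing variances, sampling explains only about a sixth of the observed spread, leaving a standard deviation of roughly 0.06 unaccounted for. The model therefore describes the average decline in slow-codon use with abundance well in both datasets, but it does not fully describe individual genes. Their differences reflect something beyond the measured abundance, such as expression under other growth conditions, local base composition or error in the abundances themselves.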